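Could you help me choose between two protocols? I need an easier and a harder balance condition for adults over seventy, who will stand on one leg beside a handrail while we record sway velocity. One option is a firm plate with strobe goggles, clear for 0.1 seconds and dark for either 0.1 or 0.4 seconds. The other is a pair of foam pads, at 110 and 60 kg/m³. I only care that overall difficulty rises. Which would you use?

Sway under these goggles arises from two things that change together: how much vision is blocked and how fast it flickers. Occlusion is dark time divided by cycle time, and frequency is one divided by cycle time. Your settings give 50% at 5 Hz and 80% at 2 Hz.

In young adults on one leg on a firm surface, a higher setting tested second can fail to increase sway. The reason is unknown, with flicker and practice among the candidates. For your older volunteers, this is a risk that would need checking.

That check would mean piloting both settings in both orders, where safe, alongside eyes-open and eyes-closed trials. You would treat the settings as categories, report occlusion and frequency, and accept them as steps only if the higher one proved reliably harder in both orders on sway velocity and failures.

Your question doesn't require that work, because moving from firmer to softer foam does grade difficulty. Confirm that your volunteers can manage the pads safely, log every rail grab, and use the 110 pad followed by the 60.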